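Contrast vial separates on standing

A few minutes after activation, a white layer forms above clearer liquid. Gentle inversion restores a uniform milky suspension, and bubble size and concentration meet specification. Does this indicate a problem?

No, that is normal. Gas-filled microbubbles are buoyant, so they rise into a white layer within minutes and leave clearer liquid below. Since yours resuspend evenly and meet the size and concentration specification, the vial is fine to use within its labeled time after activation.

Just before each withdrawal, gently invert or roll it for about 10 seconds, or as the product instructions direct. Draw slowly from the middle of the liquid with an 18 to 20G needle, and avoid injecting air into the vial, since pressure changes destroy bubbles.

The same separation happens in the syringe and tubing, where it can make the delivered dose uneven. Draw up just before use and roll the syringe if there is any delay. For an infusion, keep the line short and use a rotating pump or gently turn the syringe every minute or so.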